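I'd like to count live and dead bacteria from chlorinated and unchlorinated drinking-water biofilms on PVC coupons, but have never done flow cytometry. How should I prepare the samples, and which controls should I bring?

I'd detach the cells by gentle sonication and stain with SYBR Green I plus propidium iodide (PI), the usual pairing for drinking water. Ask your facility for a 488 nm laser, help with gating, and either volumetric counting or counting beads.

To prepare the samples:

- Transfer coupons into 0.1 µm filtered bottled mineral water with about 20 mg/L sodium thiosulfate to quench chlorine. Treat both groups alike, keep them cool and analyse that day.
- Rinse gently, then brush a known area into 10 mL of the same liquid. Bath sonicate coupon and suspension for two minutes, collect the liquid, repeat twice with fresh liquid and pool.
- Check dispersal by microscopy, since a clump counts as one event, then pass through a 40 µm strainer.
- Stain with 1× SYBR Green I and about 4 µM PI for 15 minutes at 37°C in darkness.
- Trigger on green fluorescence and plot green against red, diluting to below roughly 1,000 events per second.

Bring these controls:

- Unstained sample shows autofluorescence.
- Stained diluent and a processed clean coupon show background, including PVC debris.
- Fresh cells, killed cells (70% isopropanol for 30 minutes, then washed) and a 50:50 mixture set your gates. Include single-stained tubes to check spillover.
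- A cell suspension before and after sonication reveals damage from your preparation.

Use at least three coupons per condition, keep the gates fixed, and report blank-corrected intact and damaged cells per cm². Those labels are safer than live and dead, because chlorine can kill before membranes leak. Heavy chlorination also damages DNA enough to make cells vanish from the plot, so add ATP or R2A plate counts (seven days at 22°C) as a cross-check.

Try a spare coupon from each condition first, as they may disperse differently. If chlorinated counts are near the blank, pool coupons or use less liquid. If debris swamps the signal, count on black membrane filters by epifluorescence instead.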